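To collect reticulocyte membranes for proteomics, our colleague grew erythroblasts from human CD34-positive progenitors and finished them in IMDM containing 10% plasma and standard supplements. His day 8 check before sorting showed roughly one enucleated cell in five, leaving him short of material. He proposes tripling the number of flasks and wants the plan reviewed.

More flasks would reproduce the likely bottleneck, because IMDM can restrain enucleation even when plasma is present. Switching to human plasma-like medium (HPLM) may lift the enucleated share to half or more and increase cell counts. Sufficient additions are erythropoietin at 3 U/mL, holo-transferrin at 500 µg/mL, and either 2% human serum or 10 µg/mL low-density lipoprotein for cholesterol. The size of the benefit is uncertain for CD34-derived cells. Before scaling up, he should pilot both bases under matched conditions with at least three donors, choosing by reticulocytes recovered per starting erythroblast.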